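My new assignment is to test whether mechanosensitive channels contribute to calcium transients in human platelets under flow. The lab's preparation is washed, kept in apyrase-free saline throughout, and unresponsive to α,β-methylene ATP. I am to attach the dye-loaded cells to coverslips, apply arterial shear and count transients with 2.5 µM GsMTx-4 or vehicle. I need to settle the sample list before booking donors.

The question I should ask is whether P2X1 can contribute to my signal. GsMTx-4 removes roughly 40% of that channel's calcium response in washed platelets when the channel is kept responsive. In whole blood, where P2X1 helps build thrombi, I would include NF449 with and without the peptide before claiming any action independent of it.

My preparation has no apyrase, though. Apyrase protects P2X1 from desensitisation by breaking down released ATP, and the lack of response to α,β-methylene ATP tells me that the channel is indeed out of action in these cells. There is no P2X1 current for the peptide to reduce or for NF449 to block. The extra samples would only use up platelets.

That leaves two conditions per donor. I will keep the preparation as specified, alternate the running order, and count transients per cell over equal periods of shear. I will divide the fall in frequency by that donor's vehicle frequency and analyse the donors as pairs. I am booking enough blood for vehicle and GsMTx-4 only.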